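A rat pressing a nicotine lever and a dummy lever equally seems unable to learn the difference. Yet some such rats discriminate later, when doses cost more presses, possibly because careless pressing no longer pays.

Frog egg cells given RNA for the channel polycystin-2 likewise seem silent after the customary few days. Current appears at about a week, perhaps because the protein reaches the surface slowly. Both early verdicts miss a real ability.

**Exercise**

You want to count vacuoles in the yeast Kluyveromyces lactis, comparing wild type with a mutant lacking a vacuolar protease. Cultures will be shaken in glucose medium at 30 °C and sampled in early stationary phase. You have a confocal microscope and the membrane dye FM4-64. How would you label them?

**Solution**

These cells are older than routine protocols assume, and such cases may miss a standard deadline despite being capable. Dye arriving at the vacuole corresponds to the late lever preference or current. Image too soon, and endosomes carrying it could inflate your count.

In Saccharomyces cerevisiae, the wait after washing, or chase, rises from half an hour in log phase to about three hours in early stationary phase. The hydrolase mutants pep4Δ and atg15Δ often remain incompletely labelled even then. The cause is unknown, and a similar delay in Kluyveromyces is only a suspicion.

Test it by pulsing with 2 µM dye for five minutes, washing and chasing in spent medium, and sampling at 0.5, 3, 4 and 5 hours. For each strain, adopt the earliest time when rims reliably match vacuoles in transmitted light.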